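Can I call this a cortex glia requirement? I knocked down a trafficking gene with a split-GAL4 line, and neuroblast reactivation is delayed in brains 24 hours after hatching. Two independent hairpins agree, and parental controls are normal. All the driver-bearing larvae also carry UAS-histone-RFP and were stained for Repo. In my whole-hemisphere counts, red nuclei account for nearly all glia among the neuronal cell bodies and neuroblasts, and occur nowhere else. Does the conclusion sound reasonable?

Yes, it does. Subtype claims go wrong when a driver reaches additional cells at the stage assayed, as moody-GAL4 does with neuropil glia in young larval brains. Your nuclear counts come from the experimental brains themselves and show expression confined to cortex glia, so there is no second labeled population there to explain the delay. Present the usual comparison of both hairpins with their controls, include the counts, and conclude that cortex glia need the gene for timely reactivation in the brain at this stage.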